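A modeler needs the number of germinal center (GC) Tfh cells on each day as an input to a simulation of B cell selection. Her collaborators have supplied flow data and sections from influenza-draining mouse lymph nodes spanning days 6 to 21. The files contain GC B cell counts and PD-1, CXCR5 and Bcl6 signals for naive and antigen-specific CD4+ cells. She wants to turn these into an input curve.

Write a population's mean Bcl6 fluorescence as M = N + kb, where N is the naive signal, k is detection gain and b is Bcl6 above the naive amount.

Dendritic cell priming supplies an intermediate amount, p. Later differentiation with B cells adds a large increment, g. Intermediate PD-1+ CXCR5+ cells thus read N + kp. So do the PD-1^hi CXCR5^hi cells of days 6–7, which precede GCs. Mature occupants of that same gate read N + k(p + g).

Both signals pass a positivity threshold just above N, so counting positive cells would start the simulated help too early. Subtracting background and dividing cancels N and k:

R = (M_high − N) / (M_intermediate − N).

R is about 1 early and 1 + g/p at maturity, near day 14. Since p can drift, hold gates fixed and inspect raw means too.

Brightness cannot prove that a GC exists. Include high-gate counts only when R clearly exceeds 1 and GC B cells and GL7+ IgD-negative areas are present. Support for these premises varies between labs, so plot R against your GC counts before fitting.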